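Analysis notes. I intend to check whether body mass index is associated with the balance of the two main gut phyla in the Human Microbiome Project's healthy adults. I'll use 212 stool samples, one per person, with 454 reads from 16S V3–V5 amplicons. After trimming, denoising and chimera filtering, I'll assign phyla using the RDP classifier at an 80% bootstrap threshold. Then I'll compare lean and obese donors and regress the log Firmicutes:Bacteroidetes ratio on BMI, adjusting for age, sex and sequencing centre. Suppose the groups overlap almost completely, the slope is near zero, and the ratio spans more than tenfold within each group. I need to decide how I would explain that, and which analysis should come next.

Let's follow the bacteria from gut to ratio. Stool leaves some mucosal organisms behind, so our answer concerns the faecal community. Extraction then leaves some tough Firmicutes unlysed, and each recovered genome contributes according to its 16S copy number. The V3–V5 primers favour some templates, filtering discards some reads, and the classifier leaves a few unassigned, although reads this long usually resolve phyla well.

Could those losses hide a BMI effect? If we recover Firmicutes half as efficiently as Bacteroidetes in everyone, every log ratio shifts by the same amount and the slope stays put. Adjusting for centre handles similar offsets between laboratories. To erase a real difference, the bias would have to track BMI, or the difference would have to sit mainly in taxa we barely detect. These primers cover the dominant gut members of both phyla broadly, so that is unlikely.

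We should also look at who supplied the stool. The project screened for health and excluded severe obesity, so the obese group will be fairly small and the BMI range limited. That could hide a modest association, but a strong one should still tilt a regression across 212 people.

We would therefore explain the result as it appears: in these healthy adults, BMI has little or no association with the phylum ratio. The tenfold spread probably reflects diet, transit time and individual community history, with some technical variation. Next, we should express the slope's confidence interval as a fold change per five BMI units to show which effects we can exclude, then repeat the model in an independent cohort with more obese donors. Shotgun data would be especially useful, since they avoid the 16S primers and let us explore species and functions that phylum totals conceal.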